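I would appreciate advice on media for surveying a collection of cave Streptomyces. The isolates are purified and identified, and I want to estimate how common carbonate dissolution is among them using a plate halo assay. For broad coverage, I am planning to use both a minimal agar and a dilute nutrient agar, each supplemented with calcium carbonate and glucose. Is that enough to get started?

Your two media both contain sugar, so together they could still overlook most dissolvers. Glucose can promote halos on dilute nutrient agar but inhibit them on minimal agar. Build the survey around minimal agar with 2 g/l CaCO₃ and no added sugar, then pour a second version differing only by 5 g/l glucose. Test the whole collection on both for four weeks at 28°C, including uninoculated plates, and count clearing on either as positive. How widely this inhibition occurs is uncertain, so also compare the numbers positive solely on each version.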